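A biologist watching clock proteins creep into the nuclei of cultured fly cells would naturally assume that the delay is part of the clock. Yet some sublines probably just have too little of a nuclear transport factor. If so, part of the apparent timing belongs to the cell stock.

Similarly, laboratory E. coli K-12 makes no O-antigen, a surface sugar chain, and seems an empty host for attaching foreign sugars to proteins. Its remaining O-antigen genes can nevertheless leave most of the protein unmodified, by an uncertain mechanism. In both cases, an unexamined property of the host is read as a property of what was put into it.

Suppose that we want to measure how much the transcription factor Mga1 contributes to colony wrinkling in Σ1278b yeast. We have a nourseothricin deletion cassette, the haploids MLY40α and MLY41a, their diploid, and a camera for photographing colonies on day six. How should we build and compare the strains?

Here too a familiar stock is about to define what is normal, and whatever it has lost will be carried into the result. The yeast parent corresponds to the fly subline or bacterial host, and the deletion to the introduced proteins.

The analogy cannot identify the defect, which has to be known. MLY40α has a premature stop in the nutrient-signaling gene RIM15, while its supposedly congenic partner MLY41a does not. Alone, the stop barely changes colonies. Combined with deletion of MGA1 or TPK2, each otherwise weak, it removes much of their structure. Even a perfectly matched parental control would therefore make Mga1 look too important.

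Sequence RIM15 in MLY41a and make the deletion there. Grow knockout and parent together on yeast extract and peptone agar with 0.5% glucose, and score them blind. Compare only haploids of one mating type, because diploids are largely smooth and MATα colonies are somewhat less complex regardless of RIM15.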